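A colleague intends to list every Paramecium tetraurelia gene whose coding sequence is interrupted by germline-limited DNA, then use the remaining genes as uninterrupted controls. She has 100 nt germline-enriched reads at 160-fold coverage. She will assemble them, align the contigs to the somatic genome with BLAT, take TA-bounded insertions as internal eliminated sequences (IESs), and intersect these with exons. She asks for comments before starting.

A list made this way risks placing interrupted genes among the controls. The pipeline overlooks about one IES in twenty, including pairs separated by just one or a few retained bases, and some of those pairs lie in exons.

Before calling any gene uninterrupted, she should map the reads directly to the somatic genome. She should flag positions where more than 15 alignments end, depth is under 300-fold and the nearest scaffold end is over 500 bp away. TA should play no part in selection, so that its presence at about 99% of positions can verify the screen.

Next she should track a few dozen flagged sites without calls through each stage, alongside simulated pairs and matched singles. Only if that locates pairs inside rejected insertions should she try resolving them into two TA-bounded deletions, validating these before use. Sites absent from contigs warrant an attempt at local reassembly.

I would approve the plan with three gene classes: interrupted, candidate and no evidence of interruption. Any gene with a read-only exonic site stays out of the controls.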